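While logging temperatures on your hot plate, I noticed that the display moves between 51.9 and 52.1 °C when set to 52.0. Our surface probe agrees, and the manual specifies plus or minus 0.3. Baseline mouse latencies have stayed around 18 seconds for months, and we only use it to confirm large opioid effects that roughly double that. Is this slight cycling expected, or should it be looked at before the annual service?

Yes, that cycling is expected, and it can wait for the annual service. The controller makes small corrections around the set point, and ±0.1 °C is well inside the specified ±0.3 °C. Your probe agrees, your baselines are stable, and a fluctuation that small won't obscure a doubling of latency.

Note the range in your log and carry on, checking with the probe after warm-up as usual. I'd only call for an earlier service if surface readings repeatedly fell outside 51.7 to 52.3 °C or the probe and display began to disagree.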